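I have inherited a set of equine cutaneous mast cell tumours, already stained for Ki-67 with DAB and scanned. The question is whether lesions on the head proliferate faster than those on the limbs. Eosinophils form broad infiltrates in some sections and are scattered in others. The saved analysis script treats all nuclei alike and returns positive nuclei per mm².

That script could simply rank these horses by eosinophil content. Granulocytes can stain weakly without cycling, and an area denominator removes none of them. I will check whether they look tan here. If so, I will grade nuclei by DAB intensity, tighten the strong limit until eosinophils drop out while clearly labelled mast cells stay, and divide the strong count by tumour area in mm². I will compare sites with and without heavily inflamed lesions. I am borrowing tentative reasoning from dogs, so double labelling with KIT should check what I am counting.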